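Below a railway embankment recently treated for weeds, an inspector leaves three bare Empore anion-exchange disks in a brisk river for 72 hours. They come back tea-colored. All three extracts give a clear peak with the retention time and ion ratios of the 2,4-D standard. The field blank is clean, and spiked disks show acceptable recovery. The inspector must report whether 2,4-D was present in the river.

A hasty verdict that the discolored disks were spoiled would throw away a valid detection. Natural humic material stains these disks, and color alone does not establish damage.

The real concern with bare disks is prolonged exposure. After something like a week in a strong current, they may lose their physical strength and become awkward to recover and extract. That timing is only approximate, and anyone planning a long exposure should try spare disks on site. These disks, however, were submerged for three days, within the usual one to four days for bare screening. The ordinary interpretation applies.

Confirm that each peak exceeds the detection limit, record the disks' appearance, and document the matching standard, clean blank and recovery check. Then report that 2,4-D was detected in all three replicates during the 72-hour exposure. No repeat with membrane-covered disks is needed.

Keep the statement to presence. An average concentration would require a calibrated sampling rate and evidence that uptake stayed linear, but the inspector's question requires neither.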